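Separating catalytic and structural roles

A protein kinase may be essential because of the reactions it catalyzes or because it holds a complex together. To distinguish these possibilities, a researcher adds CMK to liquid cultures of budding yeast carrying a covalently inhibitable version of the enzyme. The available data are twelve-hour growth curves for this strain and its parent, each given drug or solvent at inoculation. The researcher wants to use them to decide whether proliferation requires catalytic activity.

Long growth curves can mostly record recovery, because CMK inhibition in liquid may fade within about one cell cycle. Continued growth therefore cannot establish that catalysis is dispensable. Spot matched serial dilutions of both strains on 10 µM CMK agar, where inhibition can persist for days, and compare each with its DMSO control after two to three days. Growth failure confined to the treated mutant supports a catalytic requirement. In liquid, assay substrate phosphorylation at 15 minutes or try redosing every 20–30 minutes. Findings differ between laboratories, so check for recovery by blotting through 90 minutes.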